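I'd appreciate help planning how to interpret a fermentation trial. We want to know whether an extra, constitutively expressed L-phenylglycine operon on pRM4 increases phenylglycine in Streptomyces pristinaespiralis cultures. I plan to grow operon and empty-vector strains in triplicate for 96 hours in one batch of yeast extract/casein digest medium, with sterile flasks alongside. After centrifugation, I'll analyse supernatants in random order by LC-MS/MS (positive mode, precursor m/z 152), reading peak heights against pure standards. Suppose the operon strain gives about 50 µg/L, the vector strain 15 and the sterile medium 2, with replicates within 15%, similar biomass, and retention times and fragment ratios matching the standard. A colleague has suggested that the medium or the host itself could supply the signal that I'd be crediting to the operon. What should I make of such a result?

Let's ask what we would see if the extra operon did nothing. Both strains would have the same medium, vector backbone and native metabolism, so at similar biomass both should read about 15 µg/L. The sterile medium supplies only 2. The host plausibly supplies the rest, since it naturally makes phenylglycine for pristinamycin I, and the vector control also captures anything released by digesting the medium. To explain 50, that background would have to more than triple specifically in the operon strain, far beyond our 15% scatter.

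What else does the detector respond to? Another compound could give m/z 152, but it would also need to match the retention time and fragment ratios and rise with the operon, which is unlikely. Ion suppression is more plausible because we are comparing spent broth with pure standards. It could shift the absolute concentrations, but two similar cultures are unlikely to differ threefold in suppression. Spiking both supernatants, or adding a labelled internal standard, would tighten those numbers.

So we can conclude that the extra operon raises extracellular phenylglycine roughly threefold at 96 hours, by about 35 µg/L on this calibration. Your colleague is right that there is background, and our controls already account for it, so we credit the operon with the increase over the vector strain. We should report this as free phenylglycine in the supernatant, since we have not measured what stays in cells or enters pristinamycin, and calling it specifically L would need a chiral separation.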